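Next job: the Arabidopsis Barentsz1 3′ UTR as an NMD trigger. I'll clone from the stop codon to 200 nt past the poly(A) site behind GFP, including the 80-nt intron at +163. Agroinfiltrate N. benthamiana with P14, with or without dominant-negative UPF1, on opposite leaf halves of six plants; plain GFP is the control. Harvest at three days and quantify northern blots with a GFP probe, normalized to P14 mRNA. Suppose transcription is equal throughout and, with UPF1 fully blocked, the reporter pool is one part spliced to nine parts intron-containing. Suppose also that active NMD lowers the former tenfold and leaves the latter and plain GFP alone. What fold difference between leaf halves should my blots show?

Let's start with what this assay relies on. It works well for reporters whose transcripts are nearly all NMD substrates. For an intron-based trigger, that requires efficient splicing, which leaves an exon junction complex downstream of the stop codon. Our intron is far enough downstream at +163, but only a tenth of our pool is spliced.

With UPF1 blocked, we have one part spliced plus nine parts intron-containing, totalling 10. With NMD active, we have 0.1 plus nine, totalling 9.1. The insensitive RNA therefore hides almost all of the response.

Could we quantify the spliced form separately? Our GFP probe detects both, and they differ by only 80 nt in a message of roughly a kilobase or more, with variable poly(A) tails. An ordinary northern is unlikely to resolve that minor species from its abundant neighbour.

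We should therefore expect 10/9.1, or about 1.1-fold more signal in the dominant-negative half, against 1.0 for plain GFP. That will probably be lost in blot variation, even though NMD is working strongly. To see the tenfold effect, we should run RT-qPCR specific for the spliced junction on DNase-treated RNA, normalized to P14, and check the isoform proportions with primers flanking the intron.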